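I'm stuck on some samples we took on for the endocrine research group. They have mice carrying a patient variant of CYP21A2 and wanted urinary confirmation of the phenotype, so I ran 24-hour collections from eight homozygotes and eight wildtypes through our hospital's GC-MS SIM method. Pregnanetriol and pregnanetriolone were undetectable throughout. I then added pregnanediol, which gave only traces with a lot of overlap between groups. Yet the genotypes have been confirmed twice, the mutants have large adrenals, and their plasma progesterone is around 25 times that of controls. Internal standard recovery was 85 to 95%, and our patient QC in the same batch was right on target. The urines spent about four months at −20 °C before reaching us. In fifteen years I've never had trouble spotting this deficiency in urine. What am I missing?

You're missing a species difference. Adult mouse adrenals essentially lack CYP17A1, so they make almost no 17-hydroxyprogesterone or 21-deoxycortisol, and hence no pregnanetriol or pregnanetriolone. The block accumulates progesterone instead, just as their plasma shows. Mice then hydroxylate progesterone extensively, which probably explains your weak pregnanediol. The marker to look for in both sexes is tetrahydroprogesterone with three additional hydroxyls, tentatively at 6, 11 and 16.

Your recovery and QC suggest the assay is fine, and four months at −20 °C wouldn't explain this. Here is what I'd do next:

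- Run the MO-TMS extracts in full scan, about m/z 90 to 800, extending the final hold to catch late polar metabolites. Start with mutant and wildtype pools, split by sex because metabolism differs markedly. Prepare fresh derivatives if yours have been standing.
- Overlay the traces at m/z 683, 652 and 562, the calculated ions for this marker's derivative. Tetrahydrocortisol has the same formula (C21H34O5), so check the whole spectrum and retention index, and distrust familiar library names. Strain and age may change the pattern, so also extract m/z 100 and 117 for other 20-oxo and 20-hydroxy metabolites respectively.
- Put the best few discriminating peaks into SIM, using the ions you observe, and run all sixteen animals. Report them per 24 hours and relative to the main corticosterone metabolites, such as 6β-hydroxy-20-dihydrocorticosterone. Tetrahydrocorticosterone helps only in females, as it can be undetectable even in wildtype males. A retention index and spectrum will do as a label, with semiquantitative amounts, until you have standards.

If the pools look alike, check deconjugation next, because a free internal standard doesn't test it and some sulfates resist Helix pomatia enzyme. Compare an aliquot with and without solvolysis. If all the endogenous peaks are weak, extract more urine and ask whether the cage funnels were rinsed, since much of a mouse's daily output can dry on them.

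The fallback is plasma LC-MS/MS for progesterone, 11-deoxycorticosterone and corticosterone, where a high ratio of progesterone to deoxycorticosterone demonstrates the block directly. Meanwhile, you can tell the group that their findings already strongly support the phenotype. I'd report the first run as "human markers not applicable to this species", so nobody reads it as a negative.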